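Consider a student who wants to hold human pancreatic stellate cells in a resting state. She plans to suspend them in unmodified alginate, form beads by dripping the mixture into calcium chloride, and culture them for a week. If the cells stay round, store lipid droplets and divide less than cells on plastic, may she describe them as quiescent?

She may. Roundness is deceptive when pancreatic stellate cells are embedded using the photoinitiator LAP and 405 nm light, which together stop their growth and kill many of them. Pretreatment with the antioxidant N-acetylcysteine is meant for that exposure.

Her beads set when calcium ions bridge alginate chains, with neither initiator nor illumination. Unmodified alginate also offers little for cells to grip, so a round shape is expected. She should make the beads without pretreatment and read roundness, lipid storage and slow division together as the usual signs of quiescence.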